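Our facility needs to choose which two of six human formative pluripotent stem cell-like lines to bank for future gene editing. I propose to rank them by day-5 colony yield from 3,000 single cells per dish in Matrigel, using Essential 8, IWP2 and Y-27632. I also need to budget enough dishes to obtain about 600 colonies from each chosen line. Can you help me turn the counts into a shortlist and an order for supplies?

Both decisions depend on counts made in a medium that keeps the cells alive. At this low density in Matrigel, Essential 8 and IWP2, single cells die even though Y-27632 is present. You could discard a healthy line and order far too many dishes. Including albumin gives survival roughly on a par with CloneR, so build it into the ranking assay.

First, make the medium. Every 10 mL needs 100 mg of human serum albumin dissolved in complete Essential 8 and filter-sterilised, followed by 10 µL of 10 mM Y-27632 and 10 µL of 2 mM IWP2. Make an equal amount without albumin, because experience differs among labs and you should confirm the benefit in your own lines.

Second, seed three dishes per line in each medium, making 36 in all, with one Matrigel lot. For each 35 mm dish, combine 100 µL of medium holding 3,000 cells with 100 µL of Matrigel. Give it 30–60 minutes at 37°C to set, and top it with 3 mL of the corresponding medium.

Third, keep the supplements unchanged for five days and then count. Percentage efficiency is 100 × colonies / cells seeded. For a line that performs badly in both media, try 10% CloneR instead of albumin and Y-27632, and review dissociation, density and the gel lot before ruling it out. A line that does well in both can later be grown without albumin.

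Fourth, rank all six lines by their mean efficiency with albumin, repeating close calls with fresh preparations. Divide 600 by each selected line's mean colonies per dish and round up to get the number of dishes. That estimate applies at 3,000 cells per dish, so check before seeding more densely to save gel.

Bank the two lines that perform best with albumin plus Y-27632, and budget from those same counts.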